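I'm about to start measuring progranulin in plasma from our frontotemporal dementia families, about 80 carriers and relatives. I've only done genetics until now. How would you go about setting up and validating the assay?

I'd buy a commercial sandwich ELISA and validate it locally. AdipoGen's human progranulin kit is widely used in GRN families, while R&D's Quantikine is a good choice if your collaborators use it. Absolute values differ between kits, so order four plates from one lot.

1. Collect EDTA plasma consistently, spin at 2,000 g for 10 minutes within two hours, and store aliquots at −80°C.
2. Use one plate for practice and validation. Serially dilute a few known null carriers and noncarriers around the recommended dilution, looking for corrected values within 20% and spike recovery of 80 to 120%.
3. Make low and normal plasma pools for every plate. Aim for CVs below 10% within plates and 15% between them.
4. Run samples blinded and in duplicate, mixing families and genotypes across plates. Repeat discordant or borderline results.
5. Set your cutoff against your genotyped samples. Published AdipoGen cutoffs of roughly 60 to 75 ng/mL are a guide.

Expect null carriers to have around a third of noncarrier levels, even before symptoms. Analyse missense variants separately, as they can be low, intermediate or normal. They can also disrupt antibody binding, so confirm unexpected lows with a different antibody pair.

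Because the result effectively reveals carrier status, check that your consent and disclosure arrangements cover it before testing relatives.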